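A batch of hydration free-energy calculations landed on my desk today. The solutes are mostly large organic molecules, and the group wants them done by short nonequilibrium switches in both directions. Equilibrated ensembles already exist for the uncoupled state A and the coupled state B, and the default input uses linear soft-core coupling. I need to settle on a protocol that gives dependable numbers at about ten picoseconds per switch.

Water caught inside a growing solute shows up as an unusually high energy gap, ΔU = U_B − U_A. The default protocol ignores that signal and pays for it when the water is finally squeezed out. I can turn the signal into feedback by layering enveloping distribution sampling over the soft cores:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Provided s is below zero, a gap above E boosts the coupling, so the cavity forms earlier and less work is lost.

I therefore need each solute's end-state gap means μ and standard deviations σ, evaluated exactly as in the switches and not dominated by singular overlaps. My target will be E = (1−λ)μ_A + λμ_B, and my first guess will be s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

λ can still advance uniformly. I must remember that moving E contributes work, and that the A-to-B Bennett estimate needs E(1) added back.

I cannot assume the gain carries over to our force field, so I will compare pilot dissipation with the default and adjust the −10 accordingly. The biggest solutes should benefit most.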